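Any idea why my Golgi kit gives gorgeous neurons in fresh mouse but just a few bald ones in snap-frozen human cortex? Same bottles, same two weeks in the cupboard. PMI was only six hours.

The likeliest reason is thawed tissue decaying in the cupboard. Unfixed, previously frozen brain digests itself quickly at room temperature, so few neurons fill and their spines are lost. Your mouse results clear the bottles, and six hours is a good PMI.

1. Thaw a 3 mm slab directly in chilled impregnation solution and keep it dark in ice water, or failing that at 4 °C. Renew with chilled solution after the first day, then weekly. Allow about 30 days, since cold slows filling. The gain is less certain in cortex than cerebellum, and distal dendrites may fill less, so compare a sister slab in the cupboard.
2. Ice damage to membranes and fine processes comes next, and you can't undo it. To check, snap-freeze one mouse hemisphere and stain it cold alongside its fresh partner. Sparse, bald cells on the frozen side alone implicate freezing.
3. Under-impregnation is possible, since human cortex often needs longer. Suspect it if the edges look better than the centre, and add time in the cold.
4. Donor condition, especially prolonged agonal hypoxia or neurodegeneration, can also strip spines. Check tissue pH and the neuropathology report, and try a second donor.

If the cold slab stays bald, try tissue that has never been frozen. Fresh surgical or autopsy cortex can go straight into your kit. Otherwise, ask the bank for formalin-fixed tissue, as briefly fixed as possible, and use Golgi-Kopsch or rapid Golgi, which suit it better than Cox-based kits.

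If frozen is all you have and cold doesn't help, switch to synaptic puncta with PSD-95 and synaptophysin immunostaining, because spine counts from bald cells would mostly measure damage.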